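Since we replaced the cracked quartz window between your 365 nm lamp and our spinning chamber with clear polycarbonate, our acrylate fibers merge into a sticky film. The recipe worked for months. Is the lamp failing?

The lamp is probably fine. Clear polycarbonate sheet blocks nearly all 365 nm light, so your fibers are landing uncured and flowing together.

1. Confirm this by measuring UV at the collector with and without the window. Without a radiometer, compare how two smears of your formulation cure. Shield your eyes and skin, with the high voltage off and solvent vapor cleared.
2. Refit quartz, or use 2 to 3 mm borosilicate glass, which is cheaper and transmits about 90% at 365 nm. Avoid ordinary acrylic and laminated glass.
3. If curing is slow even without the window, check whether the lamp moved during the repair, then clean its optics and check its output.

Your old recipe should then work unchanged. Keep the polycarbonate as a UV viewing shield.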